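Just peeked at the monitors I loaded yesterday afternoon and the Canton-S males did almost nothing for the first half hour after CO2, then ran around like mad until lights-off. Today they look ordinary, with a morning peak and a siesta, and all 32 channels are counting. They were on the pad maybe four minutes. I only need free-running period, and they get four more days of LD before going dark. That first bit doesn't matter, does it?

No, it doesn't matter. Sluggishness followed by a burst of running is normal after CO2 and a move into unfamiliar tubes. Four minutes on the pad won't affect free-running period, and four more days of LD is plenty for them to settle.

Leave the loading day out of the analysis and carry on. Once they go dark, record for seven to ten days, skip the first DD day when estimating period, and exclude any flies that die partway through.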